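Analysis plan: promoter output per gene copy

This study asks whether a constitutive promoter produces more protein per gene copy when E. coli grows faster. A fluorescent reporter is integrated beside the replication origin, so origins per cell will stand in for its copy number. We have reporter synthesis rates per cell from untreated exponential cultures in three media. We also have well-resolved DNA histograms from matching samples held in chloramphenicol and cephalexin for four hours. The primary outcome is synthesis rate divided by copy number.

**Source of the denominator.** We will remeasure copy number using rifampicin. Chloramphenicol stops translation almost at once but leaves a longer window for initiation. Rounds started in that window run to completion, so neither good resolution nor extended incubation removes the error. An overcount of about a quarter would lower apparent output per copy by about a fifth. If the error differs among media, it could create or conceal the trend we are testing.

**Procedure.**

1. We will regrow cultures in each medium, measure reporter synthesis and divide each culture during exponential growth.
2. One portion will receive rifampicin (300 µg/ml) and the other chloramphenicol (200 µg/ml). Both will receive cephalexin (36 µg/ml) at the same moment.
3. Incubation will last about four hours, with serial samples to establish that the histograms have stabilised in every medium.
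4. We will require discrete peaks and examine doubtful samples by qPCR for an origin-to-terminus ratio near one. These criteria verify only that replication ended.
5. Each mean will be calculated as Σ n·f(n), with f(n) denoting the proportion of cells holding n chromosomes. Synthesis rates will be divided by the rifampicin mean.
6. Since laboratories have reached differing conclusions about the drug effect, we will report the chloramphenicol-to-rifampicin ratio for each medium and inspect the histograms for movement into higher peaks.

**Existing data.** Earlier measurements will be labelled as chromosomes per cell after chloramphenicol runout. Where division was blocked and forks finished, they set an upper bound on copy number and thus a lower bound on output per copy. We will neither pool them with rifampicin counts nor apply a fixed correction.

**Limitations.** Rifampicin itself may not arrest initiation instantly, and it can fail with hyperactive or strongly overproduced DnaA. Samples showing continued initiation or unresolved peaks will yield no copy number. For those conditions, we will report untreated origin-to-terminus ratios solely as a measure of replication.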